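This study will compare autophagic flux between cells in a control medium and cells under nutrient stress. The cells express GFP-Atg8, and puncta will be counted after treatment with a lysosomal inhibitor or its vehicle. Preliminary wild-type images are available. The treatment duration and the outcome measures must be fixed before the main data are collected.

Duration will be set by a time course that includes a matched, fully autophagy-deficient strain expressing the same reporter. Wild-type accumulation alone cannot distinguish autophagosomes from drug-induced aggregates or other labeled membranes.

Both strains will receive inhibitor and vehicle in both media in three independent experiments, with viability and lysosomal inhibition monitored. At each time, Δ will be the drug mean minus the vehicle mean, in puncta per cell.

The acceptable interval will open when lysosomes are impaired and wild-type Δ is reproducibly positive. It will close when mutant Δ departs from zero, or sooner if counts saturate or cells deteriorate. One duration inside it will serve both media, even if blockade remains partial. At that duration, the confidence interval for mutant Δ must exclude effects that would change the conclusion. Otherwise, the dose or inhibitor will be changed.

Relative flux will be reported per experiment as log2(drug mean/vehicle mean), with Δ and both means. A mechanistically different inhibitor, calibrated likewise, will provide confirmation. Induction of true autophagy by either drug cannot be excluded.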